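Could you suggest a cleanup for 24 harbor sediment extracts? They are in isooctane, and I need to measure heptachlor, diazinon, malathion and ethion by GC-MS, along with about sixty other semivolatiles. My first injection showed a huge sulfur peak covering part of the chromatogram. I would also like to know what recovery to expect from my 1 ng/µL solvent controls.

Use coarse copper granules, and expect roughly 85–90% recovery from those controls, including the four pesticides. EPA Method 3660B warns that copper degrades them, but that concerns fine powder. Switching to tetrabutylammonium sulfite adds work and can lose about half of some other compounds.

1. Activate high-purity, 10–40 mesh granules with concentrated hydrochloric acid.
2. Rinse three times each with ultrapure water, methanol and dichloromethane, in that order.
3. Add half-teaspoon portions until fresh copper stays bright.
4. Refrigerate overnight, adding more if darkening continues.

Run the controls in triplicate, adding internal standard after cleanup. Percentage recovery is 100 times the treated analyte-to-standard ratio divided by the untreated ratio. Check every target, since an occasional compound recovers poorly, and include a treated blank for plasticizers. If the four pesticides fall well below 80%, examine particle size, leftover acid and dose first.

The evidence is limited to clean solvent, so also spike a harbor extract, subtract its native content, and confirm both recovery and the disappearance of sulfur at m/z 64 and 256.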